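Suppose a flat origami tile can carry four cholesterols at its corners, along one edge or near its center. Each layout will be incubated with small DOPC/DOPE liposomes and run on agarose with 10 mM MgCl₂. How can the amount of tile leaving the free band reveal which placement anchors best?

Any attachment retards a tile, so the shift combines anchoring with nonspecific sticking, which magnesium can cause. Removing the cholesterol leaves only the sticking. Evidence for it is qualitative and varies between labs, so run bare tiles with and without liposomes in your usual buffer. If they do not shift, compare layouts there. If they do, remove Mg²⁺ from samples, liposomes, gel and running buffer, and put 500 mM NaCl in the samples. Choose a placement only after confirming that tiles stay folded and bare ones no longer shift.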